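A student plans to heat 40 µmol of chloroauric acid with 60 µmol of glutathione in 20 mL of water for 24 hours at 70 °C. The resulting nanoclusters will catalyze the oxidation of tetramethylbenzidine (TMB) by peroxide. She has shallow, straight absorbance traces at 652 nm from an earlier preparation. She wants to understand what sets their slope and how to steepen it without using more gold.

Oxidized TMB at concentration c gives absorbance A = εlc, where ε is its absorptivity and l is the path length. With fixed assay conditions and dilute catalyst, it initially forms at the rate kG + b. Here G is gold concentration, k is activity per gold, and b is the uncatalyzed rate.

Subtracting a cluster-free blank therefore leaves the slope S = εlkG. For two preparations at equal G, it follows that S₁/S₂ = k₁/k₂. She must increase k.

That constant depends strongly on the pH during growth. Her mixture would be near pH 2, whereas pH 10 makes k some thirty times larger. Size and ligand content hardly shift, so neither predicts k. The factor is empirical and lightly tested, and its mechanism is unsettled.

Reaching pH 10 takes about seven hydroxides per gold. Thus she needs 7 × 40 = 280 µmol, or 280 µL of 1 M NaOH, added before heating and checked with a meter.

Because k also falls in neutral assay buffer, she should verify the ratio by reading adjusted and unadjusted preparations at pH 3 with 1 M peroxide.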